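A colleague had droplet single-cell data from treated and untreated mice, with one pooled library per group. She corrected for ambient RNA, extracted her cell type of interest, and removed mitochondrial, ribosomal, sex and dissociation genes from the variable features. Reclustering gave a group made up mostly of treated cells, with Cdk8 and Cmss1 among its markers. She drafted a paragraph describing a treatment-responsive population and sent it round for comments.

The paragraph should wait until she has looked at the cell types she set aside. Cmss1 and Cdk8 can be elevated across an entire mouse library, which may be enough to pull its cells into their own subcluster. Her filters cover neither gene, and ambient correction does not reliably remove the effect. Its cause is unsettled, but she can check for it directly.

She should return to the full object and calculate fold changes between libraries separately for each major cell type. Any gene changing more than twofold in one direction in all of them needs review. She should keep genes that form a recognizable biological program, since treatment can act on many lineages, and exclude the unrelated remainder together with Cmss1, Cdk8, Gm42418 and Malat1. Only the variable feature list changes, and the counts remain.

After repeating scaling, PCA and clustering, she should compare loadings, markers and library composition with her first attempt. If the population dissolves, the claim should go. If it holds with coherent markers, it merits testing in replicate libraries.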